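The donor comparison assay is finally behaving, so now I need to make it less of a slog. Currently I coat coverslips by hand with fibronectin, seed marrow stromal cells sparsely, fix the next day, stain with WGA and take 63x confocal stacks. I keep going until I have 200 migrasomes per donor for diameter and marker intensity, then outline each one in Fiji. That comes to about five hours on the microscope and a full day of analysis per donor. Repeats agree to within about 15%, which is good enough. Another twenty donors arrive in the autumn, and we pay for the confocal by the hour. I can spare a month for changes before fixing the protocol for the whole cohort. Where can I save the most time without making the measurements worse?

Automate the outlining first, then get the confocal running unattended on smaller stacks.

Spend two weeks on a Fiji macro that masks cell bodies, segments WGA, removes fibres with a morphological opening and filters by size and roundness (start at 0.5 to 3 µm). Measure the marker on the raw images, and review a thumbnail montage to reject mistakes. If fibre junctions fool it, train ilastik or Cellpose on your existing outlines. Aim for under an hour per donor.

On the confocal, choose positions from a quick WGA overview and run them with hardware autofocus. Image only the bottom 4 µm or so, keeping your objective, pixel size and z step. Batch coating eight-well glass-bottom chambers saves handling and slide changes, if you want a further gain.

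Meanwhile, try poly-L-lysine (5 µg/cm²) alongside fibronectin, unless you need migration trails or a physiological matrix. Marrow stromal cells also make migrasomes by retracting their edges while stationary, and poly-L-lysine can give more per cell, probably by anchoring fibres better. The gain is uncertain, so switch the whole cohort only if you need fewer fields and donor differences in diameter and intensity hold.

Also resample your existing data by whole fields to see whether 100 migrasomes give nearly the same donor values as 200. If so, you can roughly halve acquisition, provided you spread them over plenty of cells, say 20 or more.

Use the last fortnight to compare old and new workflows on three donors not used for tuning. Keep changes that preserve your 15% repeatability without bias against small or dim migrasomes. If segmentation fails, clicking each migrasome and letting the macro outline it still saves hours. Include a bead slide each session to track intensity drift.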